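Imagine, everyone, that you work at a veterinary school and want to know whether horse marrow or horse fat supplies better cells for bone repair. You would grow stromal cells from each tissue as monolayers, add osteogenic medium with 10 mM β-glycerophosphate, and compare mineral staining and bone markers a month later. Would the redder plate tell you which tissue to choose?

Not by itself. With human marrow cells, that supplement's phosphate resets every feed, release varies by donor and stage, and markers follow dose. You also get abundant, stainable mineral that is short of calcium. My chief suspect there is spontaneous precipitation. Expect similar problems in horses, but test for them, since even the human results differ among labs. My first try would be 3 mM sodium phosphate at pH 7.4. Track medium phosphate and measure the molar calcium-to-phosphate ratio colorimetrically. Compare tissues only once you have steady levels and a ratio near 1.63.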